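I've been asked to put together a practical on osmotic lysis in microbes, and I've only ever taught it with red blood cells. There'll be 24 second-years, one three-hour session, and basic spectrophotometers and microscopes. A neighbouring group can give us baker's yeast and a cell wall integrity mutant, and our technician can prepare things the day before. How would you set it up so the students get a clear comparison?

I'd have twelve pairs compare both strains in water and 1 M sorbitol, with and without wall digestion, since the mutant alone may barely lyse.

Have your technician grow both in YPD with 1 M sorbitol at 25 °C, timed for log phase, and trial the digestion and lysis beforehand. Growth medium may affect fragility, so if the undigested strains behave alike in water, try growing both without sorbitol, provided the mutant tolerates it.

Students incubate each strain at OD600 5 in buffered sorbitol (pH 7.5), with or without Zymolyase 20T at 1 mg/ml, for 40 minutes at 30 °C. They then dilute tenfold into water or sorbitol, read OD600 every five minutes for twenty minutes, inverting first, and look for ghosts microscopically.

Digested cells should clear in water but survive in sorbitol, intact normal yeast should withstand both, and the undigested mutant may fall between. Keep some ready-made spheroplasts as a backup.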